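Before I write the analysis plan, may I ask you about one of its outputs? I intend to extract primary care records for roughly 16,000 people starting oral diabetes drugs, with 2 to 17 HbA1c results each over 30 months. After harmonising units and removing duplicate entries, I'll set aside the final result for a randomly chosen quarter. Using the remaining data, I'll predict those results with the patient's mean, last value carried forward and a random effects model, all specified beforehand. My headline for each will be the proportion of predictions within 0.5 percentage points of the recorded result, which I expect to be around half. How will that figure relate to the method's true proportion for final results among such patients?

The first thing I would check is whether the held-out results can influence their own predictions. A patient's earlier results are legitimate inputs, and you are removing duplicates, fixing the methods beforehand and fitting only to the remaining data. Provided the patient means and random effects also exclude the held-out value, there is no route to appreciable optimism.

Final results may also differ from earlier ones, since HbA1c often falls after treatment starts and then drifts, and testing depends partly on how the patient is doing. That could make a method predict poorly, particularly the patient's mean or any method given only one earlier value. But your target is performance on final recorded results, and you are randomly sampling exactly those, so these difficulties are properly represented in the figure. They would matter if you extended the claim to arbitrary dates or to people who never return for testing.

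Lastly, HbA1c is often recorded to one decimal place, so last value carried forward will produce some errors of exactly 0.5. Including or excluding these could move its score by several percentage points. This is a matter of definition, so state that the boundary is included and make sure unit conversion and floating-point arithmetic respect that rule.

Your figure should be an essentially unbiased estimate of each method's true proportion for final recorded results among such patients. With about 4,000 people contributing one test result each and a proportion near half, the standard error is about 0.8 percentage points, giving a 95% interval of roughly plus or minus 1.5 points. An observed 50% would thus support about 48.5% to 51.5%, slightly wider if performance clusters by practice. You can use it as your headline as planned.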